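Dear student,

How would you tell a dead enzyme from a sluggish one? Some mutant enzymes that burst bacteria leave a suspension cloudy long after the normal version has cleared it, yet kill about as well by three hours. Stop when the normal one finishes, and you record them as inactive.

Consider also prion-infected brain slices. Those from normal mice lose neurons much later than those that overproduce prion protein. Test a protective drug on a schedule adapted from the faster kind, and even the untreated slices show no damage. Both experiments close before their slower subjects have had time to respond.

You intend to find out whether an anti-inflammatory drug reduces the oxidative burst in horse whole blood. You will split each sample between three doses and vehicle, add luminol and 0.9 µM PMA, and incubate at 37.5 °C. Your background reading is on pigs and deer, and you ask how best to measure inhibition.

Those species peak at 10–15 minutes, and a window drawn from them would hurt you twice. Your vehicle tubes, like the untreated slices, would not yet show the full response that the drug should prevent. And a dose that only delays the burst would, like the sluggish enzyme, be scored as a loss of activity.

Under your conditions, horse blood peaks at around 50–60 minutes, though we don't know why. Please read every 5 minutes for at least 90, with unstimulated controls alongside. Confirm in a pilot that the vehicle curves turn downward. The drug's effect on timing is unknown, so continue if treated tubes are still brightening. Then compare whole curves, noting peak time separately from peak height.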